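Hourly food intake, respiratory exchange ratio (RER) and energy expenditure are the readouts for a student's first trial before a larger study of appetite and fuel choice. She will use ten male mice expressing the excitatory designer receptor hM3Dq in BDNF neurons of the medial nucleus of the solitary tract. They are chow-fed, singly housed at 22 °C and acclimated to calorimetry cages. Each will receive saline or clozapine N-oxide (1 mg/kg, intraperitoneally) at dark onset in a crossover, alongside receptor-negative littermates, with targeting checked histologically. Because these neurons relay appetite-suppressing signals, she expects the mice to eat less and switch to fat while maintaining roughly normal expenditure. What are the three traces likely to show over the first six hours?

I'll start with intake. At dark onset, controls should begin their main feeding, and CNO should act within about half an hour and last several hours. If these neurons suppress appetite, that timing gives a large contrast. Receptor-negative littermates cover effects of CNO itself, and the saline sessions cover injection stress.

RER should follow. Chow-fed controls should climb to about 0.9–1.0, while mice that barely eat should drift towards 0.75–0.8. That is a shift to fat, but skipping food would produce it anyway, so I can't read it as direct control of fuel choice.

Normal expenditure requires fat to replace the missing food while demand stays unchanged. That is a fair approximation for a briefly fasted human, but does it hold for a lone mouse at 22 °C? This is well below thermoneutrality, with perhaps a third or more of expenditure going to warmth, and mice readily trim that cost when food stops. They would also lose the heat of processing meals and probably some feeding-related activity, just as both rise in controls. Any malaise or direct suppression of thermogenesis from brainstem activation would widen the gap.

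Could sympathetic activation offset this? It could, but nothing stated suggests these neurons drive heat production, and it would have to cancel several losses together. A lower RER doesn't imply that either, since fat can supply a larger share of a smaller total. What I haven't weighed is the strength of the stimulus. Although 1 mg/kg is a customary dose, nothing here shows that it makes these cells fire as they would after a meal. If sustained drive shuts down thermogenesis, a mouse at 22 °C will cool quickly, and a cold, inactive mouse eats little and burns fat whatever its appetite. Her receptor-negative animals would look normal either way.

I can reason as far as that possibility, but the dose at which it happens had to be measured experimentally. The evidence is still thin, but this population tends to push mice towards torpor at around 1 mg/kg, while roughly 0.03 mg/kg can reduce feeding and RER without detectable cooling or loss of expenditure.

So I predict that intake will drop in the first hour, RER will fall and stay low, and expenditure will drop sharply for at least part of the window, by more than missed meals explain. She couldn't read those traces as specific control of appetite or fuel choice. I'd add lower doses, reaching 0.03 mg/kg, and take body temperature before injection and two hours afterwards. The larger study should use the lowest effective dose at which the mice stay warm and keep their usual metabolic rate.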